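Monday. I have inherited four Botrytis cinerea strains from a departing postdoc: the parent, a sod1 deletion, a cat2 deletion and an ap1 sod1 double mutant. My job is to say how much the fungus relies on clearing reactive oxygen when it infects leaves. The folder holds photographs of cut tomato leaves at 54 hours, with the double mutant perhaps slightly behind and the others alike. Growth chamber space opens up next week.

A lesion reflects the host as well as the fungus, and detached tomato can make a substantial detoxification defect look trivial. More of these photographs would not settle my question.

I'll therefore run all four strains at once on tomato plus attached bean, Nicotiana benthamiana and Arabidopsis, with three runs, five plants per host and at least three spots per plant and strain. First I need to verify unstressed growth and agreement between transformants. Spores go on ungerminated, since germlings tolerate oxidants better.

At 48–60 hours I'll count successful infections and express lesion area, minus the droplet, relative to the parent within each host and run. My model needs strain × host alongside the main effects, run and plant. If that term holds up, each host gets its own estimate.

Next comes RBOHD activation-impaired Arabidopsis. I'll divide mutant/parent there by mutant/parent on normal plants. An interval above one would mean preferential rescue, probably incomplete.

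Nobody has established why tomato masks defects, so I'll include some attached tomato leaves to test detachment.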